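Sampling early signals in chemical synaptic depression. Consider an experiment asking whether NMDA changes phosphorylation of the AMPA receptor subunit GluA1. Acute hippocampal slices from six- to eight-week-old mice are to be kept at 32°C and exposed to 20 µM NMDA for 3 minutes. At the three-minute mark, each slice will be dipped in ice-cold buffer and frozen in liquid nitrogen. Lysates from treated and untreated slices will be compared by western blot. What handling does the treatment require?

The handling depends on whether the tissue must go on living after the drug. When individual CA1 neurons in slices of this age are followed for an hour, practical experience shows that the same exposure can leave some irreversibly depolarized. An analysis restricted to those that recover can then favor resistant cells. In that work, the recommended ending is an immediate application of the NMDA receptor antagonist APV.

Here the slices are frozen as the exposure ends. No neuron has a recovery period in which to fail, and none is selected for analysis according to whether it repolarizes. The whole slice enters the lysate. Five further minutes in an antagonist would also move the sample from three minutes to eight, during which phosphorylation could change. The ordinary rinse and freeze is therefore correct.

First, let the slices recover from cutting, and equilibrate them in oxygenated artificial cerebrospinal fluid at 32°C. Divide the slices from each mouse between NMDA and vehicle, balancing their positions along the hippocampus. Stagger the start times so that every slice can be collected promptly.

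Next, transfer each slice to its assigned solution for exactly 3 minutes. Dip it briefly in ice-cold buffer and freeze it at once. Handle vehicle slices identically, since transfers and cooling can themselves affect phosphorylation.

Homogenize the frozen tissue in cold lysis buffer containing protease and phosphatase inhibitors. Measure protein concentration, load equal amounts, and probe for both phosphorylated and total GluA1, keeping the signals within the linear range of detection.

Finally, divide the phosphorylated signal by the total signal for each sample. Compare NMDA with vehicle within each mouse, treating the animal as the replicate, and report the result as the change in phosphorylation at the end of a three-minute exposure.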